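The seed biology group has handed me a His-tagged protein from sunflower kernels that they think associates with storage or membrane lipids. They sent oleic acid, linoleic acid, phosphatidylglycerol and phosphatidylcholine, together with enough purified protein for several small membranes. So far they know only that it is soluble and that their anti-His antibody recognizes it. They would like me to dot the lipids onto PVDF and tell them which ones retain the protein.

The decision that matters most is when the blocker meets the membrane. My habit is to block first, but that can leave real lipid signals faint, patchy or absent. Bulky blocking proteins may cover the small head groups before the test protein arrives. I will add both together, so that the sunflower protein can compete for lipid while the far more abundant blocker coats the PVDF.

1. I will prepare tenfold lipid dilutions from 10 to 0.01 mg/mL in 65:35:8 chloroform:methanol:water, spot 1 µL of each in the hood, and allow 30–60 minutes for drying.
2. I will make 5% skimmed milk in PBS with 0.1% Tween 20 (PBST) that day, since stale buffer can ruin a run, and mix in the protein at 3 µg/mL.
3. I will put the dry, unblocked membrane directly into this mixture and rock it for 1.5 hours at room temperature, or overnight at 4°C.
4. I will give it four 10-minute washes in PBST.
5. I will apply anti-His and then HRP-conjugated secondary antibody, each for an hour at room temperature in blocking buffer, with the same washes after each.
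6. I will record the chemiluminescence without saturating the spots.

For controls, I need a solvent spot, a lipid expected not to bind, an unrelated His-tagged protein and a known binding pair. If the signal is weak, I will raise the lipid concentration. Bigger drops would mostly spread further, and more protein would invite background.

This approach rests on limited, mostly qualitative evidence, so I cannot promise a particular gain. I will run a replicate strip with pre-blocking, keep its time with the protein identical, and capture both in one exposure. Either order can produce false positives, so any hit will need microscale thermophoresis or liposome sedimentation before I call it a ligand.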